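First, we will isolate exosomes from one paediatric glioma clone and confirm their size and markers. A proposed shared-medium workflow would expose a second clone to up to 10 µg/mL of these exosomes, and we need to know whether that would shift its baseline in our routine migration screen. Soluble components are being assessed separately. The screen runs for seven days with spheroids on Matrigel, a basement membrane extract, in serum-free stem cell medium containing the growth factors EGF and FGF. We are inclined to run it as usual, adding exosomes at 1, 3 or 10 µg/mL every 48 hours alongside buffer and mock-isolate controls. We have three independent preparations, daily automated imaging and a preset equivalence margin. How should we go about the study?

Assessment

EGF and FGF are usually supplied at around 20 ng/mL, or one to three nanomolar, enough to drive their receptors strongly. Even if such factors made up a ten-thousandth of the exosomal protein, the top dose would add only 1 ng/mL, so the medium could mask an effect through those pathways. That would matter if the question were whether these exosomes can influence migration at all. Here the question is whether they shift the routine screen, which contains those factors, and removing them would measure the wrong baseline. The same reasoning applies to Matrigel.

I next wonder whether the exposure is sufficient. At roughly a billion particles per microgram, the top dose supplies about ten billion per millilitre. For a spheroid of a few thousand cells in a few hundred microlitres, that approaches a million per cell, so even large losses to the matrix would leave plenty. Dosing on days zero, two, four and six replenishes them, and any accumulation would make the test somewhat more demanding than the proposed 10 µg/mL limit.

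Material carried over from isolation could alter migration, as could dilution of the medium, but the mock isolate and buffer controls reveal those effects. Late outgrowth might also conceal a difference by reaching the edge of the image. At an illustrative 10 µm per hour, the front advances about 240 µm a day, so daily imaging should capture several informative points before that could happen.

Precision seems workable too. With three preparations as the independent units, a 90% confidence interval extends about 1.7 standard deviations either side of the mean difference. Scatter of 5% would give roughly eight percentage points each way. Greater scatter would produce a visibly inconclusive result against the preset margin, so noise is unlikely to pass as equivalence.

I am confident that the design matches the decision you need to make. Run the screen as usual, with the doses, controls and margin you have proposed.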